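Six mutated phosphorylation sites ought to be at least as damaging as three, or so a geneticist would think. Yet I read that a yeast ribosome assembly factor sticks to its particle with three serines replaced and behaves normally with six, probably because the additional changes weaken attachment.

The ligase AMFR is similarly awkward. Joined to a labelling enzyme, its nearly complete form scarcely tags a known substrate, while short pieces do, possibly through easier access. The mechanisms differ, but neither mild alteration predicts the drastic one.

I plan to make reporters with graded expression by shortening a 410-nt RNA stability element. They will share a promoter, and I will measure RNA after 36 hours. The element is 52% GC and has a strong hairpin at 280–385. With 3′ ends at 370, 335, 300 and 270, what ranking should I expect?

I'm using the amount removed as a dial, while crossing a single structural unit. That fails wherever a partial unit does more harm than an absent one. My first three constructs match the triple mutant and the bulky fusion, each retaining something that might interfere, here probably by mispairing. The fourth is free of it. I could get three low reporters and then a high one, and if I abandoned the series early I'd wrongly record the hairpin as essential.

I can't rank these by length, or infer a requirement from successive failures. I'll test all four, add ends at 275 and 262, and remove the next whole domain in another construct. Each gets scored between no-element and full-length controls. The shortest reproducibly active one marks my provisional boundary, even if three longer reporters are dead.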